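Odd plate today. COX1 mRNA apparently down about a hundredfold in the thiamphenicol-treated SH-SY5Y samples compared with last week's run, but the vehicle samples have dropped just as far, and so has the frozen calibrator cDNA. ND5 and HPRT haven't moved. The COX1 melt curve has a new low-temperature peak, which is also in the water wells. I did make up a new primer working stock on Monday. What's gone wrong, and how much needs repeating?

Monday's primer working stock is almost certainly the culprit, assuming it was for COX1. Thiamphenicol can't have affected your frozen calibrator, and steady ND5 and HPRT clear the cDNA, master mix and instrument. The low-temperature peak in the water wells is most likely primer dimer, since contaminating COX1 product would melt at the usual temperature.

I'd first suspect a dilution error, with one primer too dilute or the pair so concentrated that dimers take over. Next would be a wrong or mismatched primer, then degradation from bad diluent. The fix is the same for all three: check the labels and concentrations on the master tubes, thaw and mix them fully, and make a new working stock in fresh nuclease-free water or low-EDTA TE. From 100 µM masters, a tenfold dilution gives the usual 10 µM. Use your validated final concentration, typically 200 to 400 nM each.

Before spending any samples, compare Monday's stock with the new one, and last week's if any remains, on calibrator and water in duplicate. A good stock should bring the calibrator back by six or seven cycles and restore the single original melt peak. If the new stock also fails, confirm that the cycling program hasn't changed and reorder both primers. Check the replacements with a five-point dilution series, aiming for 90 to 110 percent efficiency.

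You only need to repeat the COX1 reactions from this plate, plus any others that used Monday's stock. Use the existing cDNA, with treated, vehicle, calibrator, water and no-RT wells together. There's no need for new cells, RNA or reverse transcription. The ND5 and HPRT data stand, although I'd rerun HPRT alongside if you have cDNA to spare.

Don't try to rescue today's COX1 values by normalising to the calibrator, because dimer contributes to the signal and the error won't be equal across wells. Once the assay is back, freeze small primer aliquots and test each new batch against the old one before it runs out.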